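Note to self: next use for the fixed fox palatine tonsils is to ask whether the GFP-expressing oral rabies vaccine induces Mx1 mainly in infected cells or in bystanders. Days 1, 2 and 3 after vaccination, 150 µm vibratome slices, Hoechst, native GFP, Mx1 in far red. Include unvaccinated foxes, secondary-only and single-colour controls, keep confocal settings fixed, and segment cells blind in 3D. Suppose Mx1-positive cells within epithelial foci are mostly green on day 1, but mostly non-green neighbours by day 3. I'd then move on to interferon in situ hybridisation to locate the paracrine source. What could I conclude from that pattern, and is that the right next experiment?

Fixation preserves the tonsil, but also weakens native GFP and adds autofluorescence. Unvaccinated tissue and the staining controls cover background, basal Mx1 and bleed-through. They cannot show how many infected cells fall below the green detection threshold.

Thick slices preserve whole foci while restricting antibody access. That could hide deep Mx1, but would not readily reverse the pattern between identically processed days. Hoechst marks nuclei rather than cell boundaries, so some signal may be assigned to a touching cell, though blind 3D segmentation gives little reason for that error to favour day 3.

What does the vaccine do besides deliver a label? It provokes a response that suppresses its own gene expression, including GFP. Green therefore means that a cell contains enough reporter now. An attenuated infection may already be waning by day 3, while Mx1 protein can persist for days. Non-green neighbours could be true bystanders, cells whose infection has subsided, or newly entered cells in which interferon has held replication down. GFP is fairly stable, which argues against complete fading within two days, but does not help with cells that never became bright.

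Does that undermine paracrine signalling? It remains the most plausible reading, since Mx1 depends strongly on type I and III interferons. However, each day samples different foxes, so the pattern itself establishes only that Mx1 shifts towards cells without detectable GFP. Even the green cells on day 1 could be responding to interferon made elsewhere.

Would interferon hybridisation resolve this? It could locate producers, but those would be expected whether the neighbours were uninfected or abortively infected. Viral RNA addresses that distinction and can be detected in the same run.

Go ahead with hybridisation for interferon beta and lambda across all three days, adding a rabies RNA probe and Mx1 detection on the same sections. If the Mx1-positive neighbours lack viral RNA while the foci label clearly, call them probable bystanders, accepting that fully cleared infection remains invisible. If many contain it, reclassify them as virus-positive and recount before claiming a mainly bystander response.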